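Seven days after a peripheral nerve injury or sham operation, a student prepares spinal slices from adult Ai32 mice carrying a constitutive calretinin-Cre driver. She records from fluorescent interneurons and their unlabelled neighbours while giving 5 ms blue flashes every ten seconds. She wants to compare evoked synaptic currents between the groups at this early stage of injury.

A flash depolarizes a cell in proportion to its photocurrent: ΔV ≈ I × R × (1 − exp(−t/τ)), with input resistance R, pulse duration t and membrane time constant τ. Current I depends on available opsin, so recent tamoxifen induction can leave ΔV below threshold. Here Cre has acted since development. The seven days count from surgery, and opsin has already had weeks to accumulate. It follows that no waiting period is needed. She should keep day seven, confirm spiking in her labelled recordings as usual, and compare the synaptic currents.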